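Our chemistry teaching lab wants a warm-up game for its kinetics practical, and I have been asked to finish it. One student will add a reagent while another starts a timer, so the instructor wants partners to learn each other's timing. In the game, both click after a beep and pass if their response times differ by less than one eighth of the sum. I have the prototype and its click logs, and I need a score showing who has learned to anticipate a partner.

I can see students passing just by clicking immediately, since quick reactions naturally land close together. I will make the allowance (A1 + A2)/8, where A is (exp(RT) − 1)/2.5 for times under 1.6 s and RT itself otherwise, all in seconds. The actual gap must fall below that allowance. Students will learn that rushing makes passing harder, but will see neither the curve nor its breakpoint. Reports from other groups are mixed, and a classroom may behave differently, so I will first check that volunteers who coordinate outperform volunteers who rush.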